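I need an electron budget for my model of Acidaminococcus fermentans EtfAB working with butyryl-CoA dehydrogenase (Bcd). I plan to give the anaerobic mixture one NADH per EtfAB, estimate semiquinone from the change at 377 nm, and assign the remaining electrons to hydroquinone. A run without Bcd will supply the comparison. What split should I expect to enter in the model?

I should expect about one semiquinone per EtfAB with Bcd, more than without it, despite an almost flat trace. My budget would therefore put too many electrons in hydroquinone. Binding probably dims the radical and contributes to that flatness, so fitting free-protein spectra could undercount it too. I'll mix dithionite-generated semiquinone with Bcd and compare the spectrum with the sum of the separate ones. If they differ, or my trace is flat, I'll build the budget on electron paramagnetic resonance counts of both endpoints, calibrated against semiquinone standards.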